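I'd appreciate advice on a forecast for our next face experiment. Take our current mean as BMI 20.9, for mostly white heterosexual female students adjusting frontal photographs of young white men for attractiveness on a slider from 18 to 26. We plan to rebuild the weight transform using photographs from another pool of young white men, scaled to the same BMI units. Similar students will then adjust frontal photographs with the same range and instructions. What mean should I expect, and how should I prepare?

Expect about 20.9. The change that would make me revise a forecast is a move from frontal photographs to 3D faces seen in front and half-profile views, which women set about 1.4 units heavier. That move calls for measuring the offset in the same raters. You are staying with frontal photographs, and replacing the men behind the transform shifts the mean by only a tenth or two of a unit.

Build the new transform as usual, and confirm that the slider steps correspond to the intended BMI values, with 22 at the center. Write down 20.9 as your prediction, allowing for sampling error and that small shift. Use the spread of your existing rater means to choose the sample size.

Once the data are in, average across faces for each woman and then across women. Report the mean with its confidence interval, and compare it with both 22 and your forecast. You should see slimming of around one unit again.

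Carry 20.9 forward unchanged and start recruiting.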